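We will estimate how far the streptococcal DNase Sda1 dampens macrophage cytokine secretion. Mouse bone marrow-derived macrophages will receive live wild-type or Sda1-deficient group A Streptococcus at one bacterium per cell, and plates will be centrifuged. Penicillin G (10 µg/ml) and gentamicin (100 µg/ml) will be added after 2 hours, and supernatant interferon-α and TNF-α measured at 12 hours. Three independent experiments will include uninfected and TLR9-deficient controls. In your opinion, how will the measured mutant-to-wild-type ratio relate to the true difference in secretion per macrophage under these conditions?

The measured mutant-to-wild-type ratio should be a good approximation of the true ratio of secretion per macrophage. If Sda1 dampens the response, it will lie above one.

The main question is whether the two sets of wells retain similar numbers of macrophages, since group A Streptococcus can kill these cells and greater loss with the wild type would inflate the ratio. For death alone to produce a twofold difference, however, wild-type wells would need to lose about half their secreting cells relative to mutant wells, and lose them early. That is unlikely here. Killing depends strongly on dose, and one bacterium per cell is a light challenge. The bacteria have time for only roughly two or three doublings before penicillin and gentamicin stop extracellular growth. Both strains also carry streptolysins O and S, the main cytotoxins, so whatever death occurs should be largely shared and cancel in the ratio. A residual survival difference of, say, 10% would shift the ratio by only about that much.

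The controls suit the question. Uninfected wells establish the baseline, and a ratio that falls towards one in TLR9-deficient cells would support Sda1 acting by destroying stimulatory DNA. Calculate the ratio separately for interferon-α and TNF-α within each experiment, then report the geometric mean and its interval across the three experiments as the estimate of dampening at 12 hours.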